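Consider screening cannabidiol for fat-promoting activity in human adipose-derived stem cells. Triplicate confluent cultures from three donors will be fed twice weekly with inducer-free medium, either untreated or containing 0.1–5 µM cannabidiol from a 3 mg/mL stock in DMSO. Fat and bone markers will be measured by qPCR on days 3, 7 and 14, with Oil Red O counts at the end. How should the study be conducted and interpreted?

Your untreated cultures lack DMSO, so it is worth working out how much solvent the others receive. Cannabidiol is about 314 g/mol, making the stock 9.5 mM. The 5 µM dose therefore carries about 0.05% DMSO, and the lowest about 0.001%. Appreciable effects on differentiation or actin generally need roughly ten times your maximum or more. Replacing the medium prevents DMSO from building up, so it is unlikely to explain a response.

Inducer-free medium also makes this a demanding test. It can reveal whether cannabidiol initiates adipogenesis, but a negative result would not exclude enhancement of differentiation started by other signals.

I'd run the screen essentially as planned. Equalising DMSO at 0.05% across doses and a vehicle group is easy housekeeping, and a standard adipogenic cocktail will confirm that each donor's cells can respond. Compare treatments within donor at each time point, and express Oil Red O-positive cells as a fraction of total cells. Dose-related increases in PPARγ and CEBPα, followed by FABP4 and lipid droplets, can reasonably be credited to cannabidiol as adipogenic activity. Marker increases without droplets would indicate partial activation, while droplets alone would suggest lipid storage without differentiation.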